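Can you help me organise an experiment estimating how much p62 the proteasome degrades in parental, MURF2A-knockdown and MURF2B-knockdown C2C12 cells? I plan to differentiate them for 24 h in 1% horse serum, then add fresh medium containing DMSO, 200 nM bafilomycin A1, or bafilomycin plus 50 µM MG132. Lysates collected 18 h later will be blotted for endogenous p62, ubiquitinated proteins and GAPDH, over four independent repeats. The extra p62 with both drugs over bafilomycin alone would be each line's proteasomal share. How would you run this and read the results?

Your subtraction assumes that p62 is made at the same rate in both drug arms. However, proteasome inhibition activates NRF1, NRF2 and stress responses that induce Sqstm1, often severalfold within roughly 4 to 8 h. Compare the sizes: if baseline synthesis supplies one unit over 18 h and the proteasome normally removes a fifth, blocking it saves 0.2 units. Tripling synthesis for the last 12 h adds about 1.3 units, even with no proteasomal degradation of p62 at all. Induction could also differ between your knockdowns.

The exposure is harsh too. A few micromolar MG132 inhibits the proteasome within about an hour, whereas 50 µM plus bafilomycin for 18 h in low serum will probably kill many cells. Accumulated p62 also becomes insoluble, so mild lysis could discard much of it. GAPDH corrects neither problem, and the ubiquitin smear only confirms inhibition.

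I therefore wouldn't read the extra p62 as a proteasomal share, since it will probably reflect new synthesis in large part. Instead, measure the loss of pre-existing protein. After differentiation, pulse-label with radioactive methionine or heavy amino acids, then chase in DMSO, bafilomycin, a proteasome inhibitor (roughly 100 nM bortezomib or 5 to 10 µM MG132), or both. Sample at 0, 2, 4 and 8 h, lyse in hot SDS, and check viability and Sqstm1 mRNA. A cycloheximide chase is simpler, although it suppresses autophagy. For each line, the decay rate constant with bafilomycin minus that with both drugs, divided by the DMSO rate constant, approximates the proteasomal share.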